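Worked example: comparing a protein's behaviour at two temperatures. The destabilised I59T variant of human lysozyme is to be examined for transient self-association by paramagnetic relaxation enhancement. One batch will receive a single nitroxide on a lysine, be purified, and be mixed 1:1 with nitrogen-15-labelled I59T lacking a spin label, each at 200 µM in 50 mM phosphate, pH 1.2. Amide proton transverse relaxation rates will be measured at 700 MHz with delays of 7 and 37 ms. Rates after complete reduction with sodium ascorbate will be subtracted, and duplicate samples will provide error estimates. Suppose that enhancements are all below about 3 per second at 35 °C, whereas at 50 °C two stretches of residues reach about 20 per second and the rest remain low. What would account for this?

The signal begins with a nitroxide attached to protein that is invisible in the nitrogen-15-edited spectrum. Purification removes free label, and the usual amide linkage to lysine should survive the measurement, so the label cannot readily transfer to the observed molecules. Any enhancement must therefore be intermolecular. Hot acid can convert some nitroxide to diamagnetic products, but that would weaken the effect at 50 °C and could not create two peaks in the profile.

Once mixed, the labelled protein could relax its neighbours through random collisions, particularly where unfolding exposes amides. At 200 µM, however, diffusing nitroxide should contribute roughly 1 per second or less, far short of 20. Warming speeds diffusion and tends to reduce this contribution. The low values at 35 °C and elsewhere in the sequence at 50 °C agree with a small background, and exposure alone is unlikely to supply the missing order of magnitude.

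At detection, any large aggregates are left out of the spectrum, so the rates describe soluble molecules and the states with which they exchange. Ascorbate then converts the nitroxide to a hydroxylamine while leaving it attached, and a few millimolar should barely shift this strongly acidic pH. Broadening from conformational exchange remains in both measurements and largely subtracts out. Over the 30 ms between delays, an extra 20 per second lowers the intensity ratio to about 55% of its reference value, which is readily measurable.

The likeliest explanation is transient, region-specific self-association of partly unfolded lysozyme. At 35 °C, I59T is mostly native and associates little. At 50 °C and pH 1.2, it substantially populates partly unfolded states, exposing segments that briefly contact other molecules. The two stretches, plausibly in the β-domain and adjoining C-helix, mark the regions that approach the partner's spin label. Because enhancement depends on the inverse sixth power of distance, a small associated population is sufficient.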